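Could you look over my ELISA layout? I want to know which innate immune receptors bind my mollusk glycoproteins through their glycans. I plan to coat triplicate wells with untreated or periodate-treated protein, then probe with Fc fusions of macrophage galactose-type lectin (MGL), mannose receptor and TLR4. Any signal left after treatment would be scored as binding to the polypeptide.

Using periodate-treated wells as the sugar-free baseline is customary, but oxidation leaves altered glycans behind and can create binding. On some plate-bound mollusk hemocyanins, it increases the MGL signal while decreasing the mannose receptor and TLR4 signals. Leftover signal therefore cannot be assigned to the polypeptide. For other proteins, assume neither direction.

Add a PNGase F digest. It is not sugar-free either, but it exposes changes peculiar to periodate. Coat native, oxidized and digested protein at equal concentration, probe all three with every receptor, and score the oxidized wells as a chemically modified ligand.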